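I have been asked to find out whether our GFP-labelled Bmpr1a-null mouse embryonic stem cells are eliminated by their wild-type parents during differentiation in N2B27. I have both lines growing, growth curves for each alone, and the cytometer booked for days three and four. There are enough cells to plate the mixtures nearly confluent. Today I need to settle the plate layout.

My instinct is to pack the wells, but crowding can protect losers. Their elimination needs extracellular L-proline, which represses the ATF4 stress response keeping them alive, and dense cultures probably exhaust it. I will therefore seed about 20,000 total cells/cm², match the monocultures by total density, and replace a fixed volume of medium containing 0.2 mM proline daily. Results differ between labs, so I will also try half and double that density, keeping whichever gives the strongest elimination with healthy monocultures. If the mutants persist, my first move is fewer cells.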